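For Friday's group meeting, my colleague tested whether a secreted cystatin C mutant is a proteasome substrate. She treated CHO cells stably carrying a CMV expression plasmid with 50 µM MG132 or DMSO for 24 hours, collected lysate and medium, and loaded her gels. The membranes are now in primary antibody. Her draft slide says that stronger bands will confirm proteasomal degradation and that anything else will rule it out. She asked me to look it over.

The slide assumes constant synthesis, which she has not measured. Prolonged, concentrated MG132 can reduce even a CMV-driven transcript, leaving severalfold less protein in both lysate and medium. A true substrate could therefore give weaker bands. Support for this reversal is limited, toxicity may play a part, and some cells increase CMV expression instead, so even stronger bands need an RNA check.

She should repeat the experiment with transgene RT-qPCR for every blotted condition, using DNase, controls without reverse transcriptase and reference genes verified as stable. She can then compare the mRNA fold change, 2^(−ΔΔCt), with the protein change. If both decline, the slide should say that the test is inconclusive, and a short chase should follow.

For the repeat, I recommend piloting 1–10 µM for 2–8 hours and taking the mildest exposure that raises polyubiquitin while sparing viability and transcript. Blotting the insoluble pellet will reveal redistribution, and an unrelated reporter in the same vector will help identify broader expression effects. Slower protein loss with both MG132 and epoxomicin in viable cells would support her hypothesis.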